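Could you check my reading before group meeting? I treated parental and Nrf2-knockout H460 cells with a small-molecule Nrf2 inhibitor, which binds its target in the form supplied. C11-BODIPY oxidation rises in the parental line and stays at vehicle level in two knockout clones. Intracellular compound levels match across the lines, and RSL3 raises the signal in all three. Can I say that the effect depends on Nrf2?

Yes, your data support that reading. A knockout can mislead when a drug must first be reduced, as Pt(IV) prodrugs must, because losing Nrf2 may slow activation as well as remove the target. Findings on that vary between labs, so with such a drug you would check uptake and release in each genotype. Your inhibitor is already active and reaches all three lines equally, while RSL3 shows that the signal has room to rise. Go ahead and report Nrf2 dependence, showing the baselines beside the fold changes.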